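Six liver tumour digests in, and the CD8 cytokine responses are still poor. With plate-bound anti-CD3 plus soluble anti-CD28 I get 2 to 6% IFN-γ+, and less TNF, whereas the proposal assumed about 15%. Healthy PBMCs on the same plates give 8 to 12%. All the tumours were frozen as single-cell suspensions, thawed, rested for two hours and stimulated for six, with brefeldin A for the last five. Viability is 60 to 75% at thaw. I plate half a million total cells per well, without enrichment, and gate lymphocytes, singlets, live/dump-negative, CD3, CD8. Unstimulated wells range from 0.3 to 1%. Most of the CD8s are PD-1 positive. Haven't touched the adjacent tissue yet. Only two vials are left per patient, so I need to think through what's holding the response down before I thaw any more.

My best bet is that 2 to 6% is largely the real response. Chronically stimulated tumour CD8s respond weakly through the TCR and typically lose TNF before IFN-γ, although PD-1 alone doesn't prove exhaustion in liver. Even your healthy PBMCs fall short of 15%, so check whether that figure came from PMA/ionomycin or expanded cells.

Three technical factors could still be costing you, likeliest first:

- Tumour cells and debris can keep T cells off the coated plastic, while myeloid cells suppress them. Enrich by negative selection suited to tumour tissue, since blood kits leave tumour cells behind, and briefly spin the cells onto the plate.
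- Two hours is a short recovery. Rest overnight at about 2 million cells per ml, without cytokines.
- Responding cells downregulate CD3, and the stimulating antibody can block its detection. Stain CD3 after permeabilisation and gate generously.

Before thawing anything, look in your existing files for IFN-γ+ CD8 events outside the CD3 and dump gates, especially if the dump includes CD14. Some liver CD8s acquire it from myeloid cells and can be strong cytokine producers, though labs differ on how common they are. If you are losing lymphocyte-sized responders to the dump, give CD14 its own channel and avoid enrichment kits containing anti-CD14. Then compare PD-1-high with intermediate cells. Weak responses concentrated in the brightest cells support exhaustion, whereas poor responses in the most T-cell-sparse digests suggest crowding.

Next, rehearse on adjacent tissue if it is plentiful, then thaw one vial from your best-yielding tumour with DNase. Compare bulk and enriched cells after short and overnight rests, each with unstimulated, CD3/CD28 and PMA/ionomycin wells (50 ng/ml and 1 µg/ml, four hours with brefeldin A). Aim for 5,000 acquired CD8s per well, dropping the short rest if cells are scarce. Count recovery too, because selective death can inflate percentages.

If enrichment or resting helps substantially, use that protocol for every patient's remaining vial. If only PMA/ionomycin works, the cells can make cytokine but respond poorly through the TCR. If both stay low while PBMCs respond, suspect deeper dysfunction or processing damage. Either way, I'd replace the 15% target with a paired comparison against identically processed adjacent liver.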